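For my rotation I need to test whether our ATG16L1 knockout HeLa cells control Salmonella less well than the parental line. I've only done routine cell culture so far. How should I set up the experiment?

Use a gentamicin protection assay to compare how much Salmonella multiplies in each line. Use your lab's wild-type, gentamicin-sensitive S. Typhimurium, and get BSL-2 training and someone to supervise your first run.

- The day before, seed 24-well plates at about 7 × 10^4 cells per well without antibiotics. Use triplicates, one plate per time point, and spare wells for cell counts and uninfected controls. Start an overnight LB culture.
- Dilute the bacteria 1:33 in LB and shake at 37°C for about 3.5 hours, since late log cultures invade best.
- Dilute into warm antibiotic-free medium and add about 50 bacteria per cell, taking an OD600 of 1 as roughly 10^9 per ml. Infect for 15 minutes, and plate the inoculum to check the dose.
- Wash three times with PBS and add plain medium. At 30 minutes after infection, add 100 µg/ml gentamicin for an hour, then drop to 10 µg/ml to spare intracellular bacteria.
- At 1.5, 6 and 8 hours, wash twice and lyse in 0.5 ml of 0.1% Triton X-100 for ten minutes. Plate tenfold dilutions on LB agar and count the next morning.

Divide each late count by that line's 1.5 hour count, which corrects for differences in invasion. Run three independent experiments and compare log fold replication, treating each experiment as one replicate. Expect a modest effect, perhaps two to threefold more growth in the knockout. Inspect the wells before lysis, because heavily infected cells detach and can hide the difference. If that happens, lower the dose.

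Confirm the knockout by blotting for loss of ATG16L1 and LC3-II. Ideally, include a rescued line or second clone, since HeLa clones vary. If colony counts are ambiguous, infect cells on coverslips with fluorescent Salmonella and count bacteria per cell, which reveals effects confined to a minority of cells.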